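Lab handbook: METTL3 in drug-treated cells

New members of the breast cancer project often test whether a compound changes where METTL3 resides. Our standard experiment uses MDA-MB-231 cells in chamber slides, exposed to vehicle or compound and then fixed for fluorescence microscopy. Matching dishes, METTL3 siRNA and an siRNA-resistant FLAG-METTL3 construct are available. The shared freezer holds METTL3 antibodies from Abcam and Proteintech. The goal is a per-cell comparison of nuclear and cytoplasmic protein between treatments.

1. **Stain with Proteintech 15073-1-AP.** This choice determines whether the experiment can work. Abcam ab195352 stains nuclei well but shows little cytoplasmic METTL3, despite passing knockdown tests and recognizing both pools on denaturing westerns. It inflates the ratio and can make relocation resemble nuclear loss or no response. Software cannot restore the missing signal.

2. **Titrate on control and siRNA-treated cells.** Keep the dilution giving the clearest difference in both compartments, since nonspecific haze resembles cytoplasmic protein.

3. **Reserve a positive control chamber.** Apply 5 mM aspirin plus 3 mM nicotinamide for 24 hours, which can shift METTL3 into the cytoplasm of breast cancer cells. Knockdown tests whether the signal is real, whereas this tests whether a cytoplasmic pool would be seen.

4. **Fractionate a matching dish for every condition.** Blot whole-cell, nuclear and cytoplasmic lysates for METTL3, lamin B1 and tubulin. The markers reveal cross-contamination, and the whole-cell lane distinguishes movement from loss.

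5. **Express FLAG-METTL3 in depleted cells when practical.** Anti-FLAG and anti-METTL3 should show the same shift under your fixation, because the tag provides an independent view of the same protein.

6. **Quantify only after the positive control works.** For each cell, use (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). Also report the compartments individually, since a ratio conceals which one changed.

7. **Compare images with blots.** They should agree in direction, but need not match numerically. Question the antibody if only the blot shows cytoplasmic gain, or if nuclei fade without cytoplasmic brightening while total protein is constant.

8. **Use fraction blots if only ab195352 is in stock.** An unstained cytoplasm with that antibody is no evidence of absence.

9. **Revalidate every new lot and cell line.** The supporting evidence is from one laboratory. It supplies no correction factor and leaves open whether different fixation or antigen retrieval would help.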